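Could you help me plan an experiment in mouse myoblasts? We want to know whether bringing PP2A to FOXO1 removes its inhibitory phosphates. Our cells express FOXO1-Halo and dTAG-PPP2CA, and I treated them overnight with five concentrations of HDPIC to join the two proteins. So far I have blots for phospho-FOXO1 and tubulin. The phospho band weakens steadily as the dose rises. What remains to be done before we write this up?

Measure total FOXO1-Halo in those lysates before calling this dephosphorylation, and be ready to change tags. Chloroalkane bridges such as HDPIC can deplete a Halo-tagged target dose-dependently without detectably removing its phosphates. Against tubulin alone, that looks just like success. It happens with TFEB-Halo, but the cause is unsettled and it is not universal, so test your own fusion.

1. Prepare three FOXO1-Halo lines, carrying active dTAG-PPP2CA, its inactive H118Q mutant, or dTAG alone. Adjust transduction to match expression, since the mutant can express poorly.

2. Run vehicle and the dose series in each. Calculate abundance as the entire FOXO1 signal, including any smear, divided by tubulin. Calculate phosphorylation as phospho-FOXO1 divided by total FOXO1. Include lysate treated with lambda phosphatase to show where the stripped protein runs.

3. Accept dephosphorylation only if a lower phosphorylation ratio or faster migration needs both compound and active enzyme. Fading of total FOXO1 in all three lines means that the compound is depleting it.

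4. If you find only depletion, keep PPP2CA, replace Halo with bromoTAG, and use the non-covalent bridge BDPIC. That pairing lets the same enzyme dephosphorylate TFEB within minutes. Start at 100 nM for two hours, with the same controls, then vary time and dose. Do not assume that micromolar doses will fail through a hook effect.

5. Confirm bridging by co-immunoprecipitation, and compete it with a 10- to 100-fold excess of a non-degrading ligand for either tag. After washing out BDPIC, look for phosphorylation to return over roughly one to four hours, although FOXO1 may have its own timing.

6. Repeat at endogenous expression, where the effect may be smaller. Measure nuclear entry and target transcripts separately, because a transcription factor can reach the nucleus and still induce very little.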